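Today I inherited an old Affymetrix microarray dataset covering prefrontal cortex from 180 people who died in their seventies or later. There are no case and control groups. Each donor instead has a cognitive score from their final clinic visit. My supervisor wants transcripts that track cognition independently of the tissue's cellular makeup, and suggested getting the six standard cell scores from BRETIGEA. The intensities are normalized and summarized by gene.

Arrays still measure homogenized cortex, and I would be relying on the same marker lists used for sequencing. The doubtful list is the one for oligodendrocyte progenitors (OPCs). I expect its genes to correlate at roughly 0.1, compared with 0.4 or more for the rest. BRETIGEA will score it anyway, so accepting all six could mean adjusting for an accident of marker selection.

My default is therefore five types, subject to checks among the genes on this array. First comes the median Pearson correlation over all pairs of each type's 100 best markers. Next come 100 random draws, taking 50 of the best 500 markers (25 of 250 for OPCs), with estimates correlated between draws. Simply comparing the top 50 with the top 100 would flatter stability, since one contains the other. Types that do poorly on both checks go.

With SVD scores for the expected survivors, I will fit intensities that have had no covariates removed:

`~ cognition + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial`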